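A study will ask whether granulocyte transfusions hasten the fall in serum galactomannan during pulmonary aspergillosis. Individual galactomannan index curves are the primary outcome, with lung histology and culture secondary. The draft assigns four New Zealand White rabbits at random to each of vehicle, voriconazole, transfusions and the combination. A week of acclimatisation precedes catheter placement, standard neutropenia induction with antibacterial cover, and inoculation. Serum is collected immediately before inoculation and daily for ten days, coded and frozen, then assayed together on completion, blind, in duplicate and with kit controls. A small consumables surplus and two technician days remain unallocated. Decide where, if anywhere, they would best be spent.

With four rabbits per arm and individual curves as the primary outcome, each animal carries a quarter of its group's evidence. Randomisation, coding, duplicate wells and kit controls already cover allocation and measurement well, so further assay replication would buy little. Daily sampling is frequent enough, and the surplus is unlikely to support extra catheterised, neutropenic animals. Voriconazole is cleared quickly in rabbits, which makes dosing important, but the transfusion versus vehicle comparison does not depend on it.

The less protected assumption is that every rabbit starts with a low galactomannan index. The assay can react with material from plant-based feed and environmental moulds, and with some antibacterial preparations, so an uninfected animal can be positive. A high or fluctuating background could hide a real fall or imitate one. Kit controls would not reveal this, since they show only that the assay works.

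The pre-inoculation sample appears to cover the problem, but it stays frozen until the study is over. By then an affected rabbit will have undergone surgery, immunosuppression and infection, and cannot be replaced. Subtracting its baseline would work only if the background were stable, while excluding it would leave three animals in that arm. If the source were shared feed, much of the cohort could be affected. Histology and culture would confirm infection but could not recover the time course. None of this is certain to happen, but it is cheap to detect while there is still time to act.

Spend the surplus on testing serum galactomannan from every rabbit early in acclimatisation, before randomisation and catheter placement, with the intended antibacterial preparations on the same plate. Retest any animal above a preset cutoff and replace it if it remains positive. If several are positive, change the feed and bedding and delay until they clear, and if a drug reacts, substitute a nonreactive lot. If everything is negative, run the draft as written, keeping the blinded final batch.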